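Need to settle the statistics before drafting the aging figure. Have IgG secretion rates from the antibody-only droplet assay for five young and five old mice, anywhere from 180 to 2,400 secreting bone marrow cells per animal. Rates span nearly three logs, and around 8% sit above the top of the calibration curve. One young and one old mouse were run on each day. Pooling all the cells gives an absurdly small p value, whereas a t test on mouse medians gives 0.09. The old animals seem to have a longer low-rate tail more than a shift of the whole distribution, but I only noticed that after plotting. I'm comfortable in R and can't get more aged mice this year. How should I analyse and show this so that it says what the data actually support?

Treat the mouse as the unit, keep the medians as your primary analysis, and present the tail as exploratory. The pooled p value is invalid because cells from one animal are not independent. Your data leave an overall difference uncertain and suggest a tail effect worth testing later.

1. Take each mouse's median log10 rate and fit lm(log_median ~ age + day), with day as a factor. This is a paired t test, which matches your design. Report the fold change and 95% confidence interval. If your 0.09 was unpaired, commit to the paired result whichever way it moves, and disclose both.

2. Keep the cells above the curve, recorded as above the limit. Medians are unaffected as long as fewer than half of each mouse's cells are censored. Report that fraction per animal.

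3. Summarize the tail with one number per mouse. I'd use the 10th percentile, which avoids choosing a rate cutoff and still has about 18 cells below it in your smallest sample. Give the paired difference and interval, state that you chose it after plotting, and check that the 20th percentile agrees. Make sure the tail sits clear of the detection limit and isn't driven by one mouse or day.

4. Plot one cumulative distribution per mouse on a log axis, coloured by age, with the assay limits marked. Beside it, show the medians and 10th percentiles as dots joined by day, and give cell counts in the legend.

If a reviewer wants a cell-level model, brms can handle censoring, a mouse random effect and age-dependent spread, though you still have only ten animals. Skip the paired Wilcoxon test, since five pairs cannot give a two-sided p below 0.0625.

For the text, you could write: "Median secretion in old mice was X times that in young mice (95% CI A to B). Exploratory analysis suggested more slowly secreting cells in old animals, which requires independent confirmation."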